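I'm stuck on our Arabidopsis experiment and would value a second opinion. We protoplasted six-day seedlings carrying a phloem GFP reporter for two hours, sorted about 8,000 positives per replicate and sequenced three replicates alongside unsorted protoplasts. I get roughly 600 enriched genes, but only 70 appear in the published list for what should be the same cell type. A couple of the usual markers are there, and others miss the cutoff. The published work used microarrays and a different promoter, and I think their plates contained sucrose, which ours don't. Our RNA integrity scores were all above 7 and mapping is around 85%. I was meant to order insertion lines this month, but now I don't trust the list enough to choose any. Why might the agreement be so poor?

Your list may well be fine. The likeliest explanation is that the two promoters label different phloem cells or stages, with hard cutoffs and different platforms exaggerating the disagreement. Sucrose could contribute, as could tissue choice if they used only roots.

Restrict both datasets to genes on the array, then see where their genes fall in your fold-change ranking. If they cluster near the top and the missing markers trend upwards, the studies broadly agree. If not, map your hits onto a root single-cell atlas. A different phloem subtype points to the promoter, whereas unrelated tissues mean you should check reporter expression and sort purity.

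I'd still order this month, choosing 10 to 15 genes that are consistent across replicates, phloem-expressed in the atlas and not induced by protoplasting, ideally with two alleles each.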